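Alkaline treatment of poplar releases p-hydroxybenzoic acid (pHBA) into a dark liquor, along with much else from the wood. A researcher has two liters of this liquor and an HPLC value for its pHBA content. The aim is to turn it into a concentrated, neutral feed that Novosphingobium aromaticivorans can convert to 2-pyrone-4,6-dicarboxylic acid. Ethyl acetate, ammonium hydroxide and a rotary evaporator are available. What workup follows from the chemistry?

Every extracted acid consumes ammonia on neutralization, so the molar ratio of ammonium to pHBA is R ≈ 1 + (other acid equivalents)/pHBA. Extracting at pH 2 and evaporating to an oil apparently collects many acids. R can reach four, and inhibition then outweighs any extra aromatic substrate.

To shrink the second term, extract with ethyl acetate near pH 5.5, where stronger acids should stay behind. Back-extract repeatedly into plain water, concentrate that water, and neutralize. Measure R, and repurify or dilute if it is well above one. Evidence is limited, so also check your pHBA recovery.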